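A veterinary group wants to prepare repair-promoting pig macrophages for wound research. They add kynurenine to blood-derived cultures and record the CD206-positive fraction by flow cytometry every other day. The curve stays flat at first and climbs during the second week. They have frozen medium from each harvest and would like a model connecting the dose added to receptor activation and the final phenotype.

Cross vehicle, kynurenine and equimolar quinolinate with and without an inhibitor of kynurenine 3-monooxygenase, such as UPF648. This design follows from what happens in the well.

Macrophages can turn kynurenine, K, into quinolinate, Q. In a simple approximation, dQ/dt = aK − bQ, where a describes conversion and b removal. Q therefore builds over time, and the CD206 response may depend on either molecule.

Raising K also raises Q, so a dose curve fitted to kynurenine's known receptor, the aryl hydrocarbon receptor, cannot separate their effects. Inhibition pushes a toward zero, leaving K with little Q. Adding quinolinate then restores Q independently of a.

It follows that, if Q is the mediator, blocked cultures will respond to quinolinate but lose their response to kynurenine. Unblocked cultures should respond sooner to quinolinate. Verify by mass spectrometry that inhibition lowers Q. If kynurenine's effect persists anyway, favor direct signaling or another branch.

In mouse macrophages, a CD206 rise over 9–10 days probably reflects quinolinate acting through NMDA receptors, Foxo1 loss and PPARγ. In pigs, that route remains a hypothesis to check with antagonists and knockdown.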